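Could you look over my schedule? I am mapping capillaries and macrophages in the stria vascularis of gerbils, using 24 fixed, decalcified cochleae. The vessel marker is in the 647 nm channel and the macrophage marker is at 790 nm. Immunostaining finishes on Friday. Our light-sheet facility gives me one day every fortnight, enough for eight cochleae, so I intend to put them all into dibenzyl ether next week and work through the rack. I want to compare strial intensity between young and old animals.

Change the schedule before anything goes into dibenzyl ether (DBE). Your second and third sets would wait about two and four weeks. After one to two weeks in DBE, the mouse stria develops its own fluorescence at 647 and especially 790 nm, which keeps growing and can exceed real staining. Even with perfectly stable dyes, you could end up measuring storage time. Mixing ages across sessions will not remove this signal, and neither will subtracting the background of adjacent tissue.

I would clear three separate batches as follows.

1. Keep waiting cochleae uncleared in PBS with azide, dark at 4 °C. This hold is sensible but untested, so consider staggering the staining in future.
2. Never rock or shake the samples, because the organ of Corti can rupture. Occasional inversion is enough during dehydration.
3. About three days before each booking, take eight cochleae covering both ages. Trim excess bone and vessels, and embed in 1% low-melt agarose with the modiolus perpendicular to the optical path.
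4. Dehydrate for an hour each in 20, 40, 60, 80 and 100% ethanol, then overnight in fresh 100%.
5. Incubate for three hours in two parts dichloromethane to one part ethanol, twice for 15 minutes in pure dichloromethane, and about a day in DBE.
6. Image within a week of entering DBE. This is the step that matters most. If the chamber holds ethyl cinnamate (ECi), equilibrate in that for at least an hour first.

If bookings often slip, go straight from step 4 into ECi at least overnight, and store dark at room temperature. Expect several weeks of stability, but confirm that your markers show through the extra pigment it leaves.

These timings rest on qualitative observations in one pigmented mouse strain. For gerbils, process controls without primary antibody alongside, and plot each region's intensity against storage time in each channel. A rise in the stria sets your limit.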